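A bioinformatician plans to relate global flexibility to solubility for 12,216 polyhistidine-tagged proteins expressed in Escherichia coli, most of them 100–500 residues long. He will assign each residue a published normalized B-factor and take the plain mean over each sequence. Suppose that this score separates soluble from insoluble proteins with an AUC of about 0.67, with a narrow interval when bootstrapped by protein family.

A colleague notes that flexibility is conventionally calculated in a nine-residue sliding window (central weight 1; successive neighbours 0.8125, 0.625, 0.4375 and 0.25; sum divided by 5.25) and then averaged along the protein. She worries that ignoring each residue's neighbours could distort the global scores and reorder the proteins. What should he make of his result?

The question is whether the window leaves any information about neighbours once its output has been averaged along the protein.

The window is a linear weighted average, and its weights sum to 1 + 2 × (0.8125 + 0.625 + 0.4375 + 0.25) = 5.25, exactly the divisor. As it slides along, each interior residue occupies each of the nine positions once. That residue's total contribution is therefore its own B-factor multiplied by 5.25/5.25, whichever residues lie beside it. Smoothing changes the local profile, which matters for locating a flexible loop, but averaging that profile returns the plain mean apart from end effects.

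Those effects involve the first and last eight residues, which appear in fewer complete windows. Together they lose the equivalent of eight residues' weight, or 8% of a 100-residue protein and under 2% of a 500-residue one. The score shifts only by about that fraction of the difference between the terminal and overall means, which is usually small compared with the spread among proteins. A shared histidine tag makes part of the terminal sequence the same throughout, adding only a slight length-dependent shift. Proteins with nearly equal scores may swap places, but such swaps go in both directions and will barely move an AUC calculated over 12,216 proteins.

He should keep the plain mean and accept the result, since the windowed calculation would give nearly the same ranking and AUC. Global flexibility, as estimated from composition, has a modest association with solubility that is stable to resampling families: the score ranks a randomly chosen soluble and insoluble pair correctly about two times in three.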